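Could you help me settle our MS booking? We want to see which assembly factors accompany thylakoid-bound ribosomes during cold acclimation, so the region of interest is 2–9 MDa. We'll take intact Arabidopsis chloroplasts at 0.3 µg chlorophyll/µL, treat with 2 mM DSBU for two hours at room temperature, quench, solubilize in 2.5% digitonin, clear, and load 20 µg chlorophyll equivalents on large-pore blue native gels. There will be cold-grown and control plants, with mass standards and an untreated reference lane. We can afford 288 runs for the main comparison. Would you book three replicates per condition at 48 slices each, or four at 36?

Both designs use exactly 288 runs, so the trade is a fourth replicate against a third more slices. For comparing scarce assembly factors between growth conditions, I favour replication, since broad megadalton bands will probably span several slices either way. But both options assume that the ribosomes reach the gel.

Crosslinking before native electrophoresis works when links form mostly within complexes, leaving detergent free to separate one complex from the next. That is plausible for dilute particles or readily dispersed membranes. Thylakoids are crowded with photosystems and antenna proteins, and their stacked faces lie close together. Two hours in 2 mM DSBU could stitch these proteins into extended networks. Digitonin already leaves much of the grana unsolubilized, and it cannot break covalent links. Ribosomes sit on the more accessible unstacked membranes, which helps, but they could still be tethered to neighbouring proteins through their translocons and nascent chains.

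The risk, then, is that the wanted material leaves in the clearing pellet or sticks in the well. Because the chloroplasts are intact, free stromal ribosomes could still populate the 2–9 MDa region and make the profile look convincing. Cold growth also changes membrane composition, so unequal extraction could masquerade as acclimation. Mass standards would not reveal this, and the untreated lane helps only if recovery is compared before the instrument time is committed.

I cannot tell from the dose alone how severe the loss would be, but finding out needs no MS. I would treat chloroplasts from both conditions with no DSBU, the planned dose, and a few lower doses and shorter exposures, then compare chlorophyll and a plastid ribosomal protein by immunoblot across pellet, supernatant and gel. If the planned treatment preserves extraction and gel entry, I would keep it. Otherwise I would take the strongest milder treatment that does, or, if none does, crosslink after solubilization and accept losing some transient partners.

I would hold the booking until that pilot shows good recovery in the target region, then book four replicates per condition at 36 slices.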